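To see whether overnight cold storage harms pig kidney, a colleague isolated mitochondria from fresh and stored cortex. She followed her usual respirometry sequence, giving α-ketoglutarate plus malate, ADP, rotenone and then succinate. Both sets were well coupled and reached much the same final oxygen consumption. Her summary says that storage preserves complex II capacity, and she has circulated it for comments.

The conclusion needs a repeat with glutamate as the starting substrate. It assumes that rotenone cancels the earlier additions, yet α-ketoglutarate remains available to aspartate aminotransferase. That enzyme converts α-ketoglutarate and aspartate into glutamate and oxaloacetate, and oxaloacetate is a powerful brake on complex II. Supplying glutamate drives the reaction the other way. Fresh and stored samples might therefore agree because both were inhibited, however well coupled they were.

In brain mitochondria, the loss can exceed a third of the succinate rate and obscure a real difference. The evidence is limited, the role of oxaloacetate is inferred, and kidney needs its own check. I recommend the following work.

1. Leave out α-ketoglutarate and use 10 mM glutamate with 2 mM malate. This is the change that matters most. Record complex I-linked respiration after adding 2 mM ADP and 10 mM pyruvate.
2. Introduce about 1.5 µM rotenone, then 10 mM succinate, and wait for a steady rate. Establish by titration that both amounts are enough.
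3. Use atractyloside to measure succinate respiration without phosphorylation.
4. Give a second aliquot of every isolate the original substrates. Compute 1 − (succinate rate with α-ketoglutarate / succinate rate with glutamate), and examine the storage effect under each condition. Storage could alter the suppression, so one factor cannot repair the existing results.
5. Verify the outcome with glutamate present and succinate given ahead of rotenone.

Selective damage to succinate oxidation would spare complex I-linked and complex IV rates while increasing the ratio of complex I-linked to complex II-linked respiration. She should inspect absolute rates alongside respiratory control ratios, which can miss parallel declines, and assay succinate dehydrogenase directly before blaming it.

Storage may indeed prove harmless. Until then, her summary should describe succinate-supported respiration with α-ketoglutarate, malate and rotenone present, and acknowledge that inhibition could be hiding a loss.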